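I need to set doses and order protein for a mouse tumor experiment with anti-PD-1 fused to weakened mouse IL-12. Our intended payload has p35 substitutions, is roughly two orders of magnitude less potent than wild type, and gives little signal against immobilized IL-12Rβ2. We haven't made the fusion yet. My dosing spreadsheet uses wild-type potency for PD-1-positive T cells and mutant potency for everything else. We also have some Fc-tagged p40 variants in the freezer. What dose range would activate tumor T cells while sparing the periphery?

You cannot set that range yet, because the window in your spreadsheet may not exist. Your payload's intact p40 may still attach it to cells through IL-12Rβ1. In that case, PD-1 anchoring adds little, and you could be overestimating on-target potency by the entire attenuation factor. Peripheral cells could also act as a drug sink. Hold the large order and work through the following.

1. Compare cell binding of the tagged payload, the p40 variants and wild type, all without anti-PD-1. Use flow cytometry on cells with both mouse receptor chains, over about 10 pM to 1 µM, making sure wild type plateaus. Correct for receptor-negative background and confirm on activated mouse T cells.
2. Choose a payload that has lost most cell binding but retains high-dose signaling. If the p35 protein binds normally, switch to a p40 variant that qualifies. This choice matters more than any dose adjustment.
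3. Make small batches of matched anti-PD-1 and irrelevant-antibody fusions. Obtain full curves on reporters with and without PD-1, covering both wild-type and mutant potency. Divide the control EC50 by the targeted EC50 to get the actual gain.
4. Require that gain to vanish without PD-1 and to decline with increasing free anti-PD-1.
5. Treat a 1:1 mixture of dyed PD-1-positive and undyed PD-1-knockout activated T cells for 30 minutes. Phospho-STAT4 should exceed the control-fusion level only in the dyed cells.
6. Use calibration beads and saturating antibodies to check that the reporters' ratio of PD-1 to IL-12 receptor resembles that of tumor-infiltrating T cells.

Then enter the measured EC50s in your spreadsheet. Aim pilot exposures between the concentrations that activate PD-1-positive and PD-1-negative cells, using pharmacokinetics and tolerability to set doses. The evidence for failed p35 rescue is limited and comes from reporters, so include your original payload in step 3 if you want to check it directly.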